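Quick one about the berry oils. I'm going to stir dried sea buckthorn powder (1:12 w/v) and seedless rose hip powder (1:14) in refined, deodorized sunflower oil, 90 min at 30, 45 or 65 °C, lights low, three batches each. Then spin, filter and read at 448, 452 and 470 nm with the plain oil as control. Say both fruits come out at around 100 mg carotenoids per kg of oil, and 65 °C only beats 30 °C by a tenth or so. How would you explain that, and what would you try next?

Carotenoids are fat-soluble, and in a dried powder the pigment in broken cells passes readily into stirred oil, while pigment behind intact walls comes out slowly. Warming thins the oil and speeds diffusion, but does little to open cells. It therefore helps most when the accessible pigment hasn't had time to dissolve.

Could the sunflower oil be supplying some of the colour? Refining and deodorizing leave roughly 1 mg/kg of carotenoids or less, against your 100, and the plain oil control subtracts that anyway. The pigment is from the fruit.

So I'd read the small temperature effect as extraction being close to its plateau by 90 minutes, even at 30 °C. The extra tenth at 65 °C is plausibly faster diffusion from the less accessible material, although with three batches it may be close to your scatter. Your ratios imply roughly 1.1 mg recovered per gram of sea buckthorn and 1.3 mg per gram of rose hip, which would be good yields for pigment-rich dried fruit. The similar oil concentrations simply reflect broadly similar amounts of accessible pigment, with the rose hip slightly more diluted.

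Next I'd run a time course at 30 and 65 °C, sampling at about 10, 30, 90 and 180 minutes. If the curves level off close together, with the warm one arriving first, that supports this explanation. A late decline at 65 °C would show that heat losses are offsetting some of the gain. I'd also extract the starting powder and drained residue exhaustively with acetone and hexane, allowing for retained oil, to see how much is left. If plenty remains, grind finer. If little does, stay at 30 to 45 °C and get a stronger oil by using more powder or reusing the oil on a fresh portion.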